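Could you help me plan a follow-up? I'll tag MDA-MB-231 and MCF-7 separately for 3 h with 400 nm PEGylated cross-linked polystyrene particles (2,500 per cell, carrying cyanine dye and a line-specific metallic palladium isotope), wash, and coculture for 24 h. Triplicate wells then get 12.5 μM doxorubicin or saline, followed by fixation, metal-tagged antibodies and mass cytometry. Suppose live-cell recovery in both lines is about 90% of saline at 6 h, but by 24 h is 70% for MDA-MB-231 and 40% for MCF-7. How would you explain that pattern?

The particles could themselves harm cells, but the saline wells carry the same load for the same time, so any independent toxicity divides out within each line. It would fail to cancel only if particles altered the response to doxorubicin. Creating a 30-point gap would require strong, line-selective sensitisation, which is unlikely with PEGylated, cross-linked polystyrene.

Division does not cancel, because saline cells keep multiplying while treated cells arrest. This dilutes the control barcodes, although one extra division should rarely make well-loaded cells unassignable. More importantly, it enlarges the denominator. With rough doubling times of 25 to 40 h, complete arrest alone would give about 50 to 65% recovery at 24 h. Thus 70% need not involve any killing, whereas 40% suggests some actual cell loss.

The likeliest explanation is a time-dependent doxorubicin response that is stronger in MCF-7. Six hours allows damage signalling but little change in numbers, while arrest and death accumulate by 24 h. Wild-type p53 in MCF-7 and mutant p53 in MDA-MB-231 plausibly contribute, although two lines cannot establish causation. The follow-up should be a dose and time course with absolute counts from time zero, floating cells included, and staining for p53, p21, γH2AX, IdU incorporation and cleaved PARP. Untagged monocultures can confirm the ranking.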